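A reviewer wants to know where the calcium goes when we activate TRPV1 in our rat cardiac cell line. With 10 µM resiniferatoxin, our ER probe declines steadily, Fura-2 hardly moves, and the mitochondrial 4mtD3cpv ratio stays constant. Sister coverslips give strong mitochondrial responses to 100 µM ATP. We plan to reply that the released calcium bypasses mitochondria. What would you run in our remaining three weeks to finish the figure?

Repeat the mitochondrial recording with mito-R-GECO1 before you reply. Its reported Kd of about 0.14 µM lies close to resting matrix Ca²⁺, whereas that of 4mtD3cpv is about 0.6 µM. Gradual release can therefore reach the matrix without visibly shifting your ratio. Your ATP control establishes only that large transients are detectable, and a quiet Fura-2 trace is compatible with a leak.

Two days after transfection, image at room temperature every 5 seconds in Ca²⁺-free buffer containing 1 mM EGTA. Collect a baseline, apply resiniferatoxin for several minutes, and end with 1 µM ionomycin. Keep your 10 µM dose, which the ER channel may need. Avoid pretreating with agonist, since matrix Ca²⁺ can be below baseline after 30 minutes.

Plot background-corrected ΔF/F₀ beside time-matched vehicle, and state the fraction of cells responding. Test 10 µM 5′-iodoresiniferatoxin both before agonist and alone, as it can lower the signal itself. The probe's advantage has not been widely tested, so use a parallel matrix pH recording to exclude brightening from alkalinization.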